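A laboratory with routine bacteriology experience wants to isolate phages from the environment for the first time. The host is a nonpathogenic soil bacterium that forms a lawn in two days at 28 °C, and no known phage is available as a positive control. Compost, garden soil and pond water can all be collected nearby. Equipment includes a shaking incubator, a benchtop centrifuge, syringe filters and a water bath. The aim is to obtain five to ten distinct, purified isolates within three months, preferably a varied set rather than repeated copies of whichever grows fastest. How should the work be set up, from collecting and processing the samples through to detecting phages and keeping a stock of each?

Run direct plating and separate enrichments in parallel on many samples. Direct plating preserves diversity, while enrichment finds rare phages but favors fast growers.

1. Collect 20 to 30 samples from different spots, favoring compost and moist soil resembling the host's habitat.
2. Shake 10 g of solids in 20 mL of host broth for one to two hours, centrifuge and filter at 0.45 µm. Filter pond water directly. Supplement all media with 1 to 2 mM calcium and magnesium.
3. Mix 0.5 mL of filtrate with 0.2 mL of fresh host, wait 20 minutes and overlay in 4 mL of 0.3% ordinary agar at 45 to 48 °C. Firmer agar, or agarose at the same percentage, can make small plaques easier to miss. Let plates set level for 30 minutes and incubate lid-up if the overlay could slip. Include a host-only plate and inspect daily for five days at 28 °C.
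4. Also shake each filtrate with host and broth for two days, refilter and spot dilutions on lawns. Individual plaques that propagate confirm phage, even without a positive control.
5. Pick different plaque types, including tiny and turbid ones, and purify each through three rounds.
6. Flood nearly confluent plates with 5 mL of SM buffer for several hours, filter and titer. Store at 4 °C, with backups in 20% glycerol at −80 °C.
7. Purify about 15 candidates and eliminate duplicates by restriction digests or sequencing, since plaque appearance is unreliable.

If nothing appears within three weeks, sample the host's original habitat, use larger volumes and try a second enrichment round.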